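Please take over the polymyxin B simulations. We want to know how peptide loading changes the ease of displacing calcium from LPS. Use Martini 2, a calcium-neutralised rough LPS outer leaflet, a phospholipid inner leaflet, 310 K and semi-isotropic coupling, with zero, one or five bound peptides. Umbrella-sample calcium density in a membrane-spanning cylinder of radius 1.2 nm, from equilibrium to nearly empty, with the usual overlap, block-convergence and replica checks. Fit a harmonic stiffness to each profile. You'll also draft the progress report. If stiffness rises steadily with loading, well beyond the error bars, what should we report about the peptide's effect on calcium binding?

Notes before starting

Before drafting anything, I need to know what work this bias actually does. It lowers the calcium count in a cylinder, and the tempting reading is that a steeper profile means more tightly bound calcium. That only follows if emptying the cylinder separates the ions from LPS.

It also requires comparable membranes along all three profiles. Would I notice if the bias immobilised some of them? Blocks agree when nothing moves, and replicas can agree by all getting stuck, so small error bars would not tell me.

I couldn't work out from the setup whether this happens, or at which loading. The evidence comes from computational experiments, on a narrow range of membranes. Martini 2 LPS headgroups, ions and water can freeze as calcium is withdrawn, and they do so sooner with more polymyxin. A steady rise in stiffness could reflect that and hide an opposite effect on displacement.

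Before fitting anything, I will make equal-duration density maps for each window and plot phosphate fluctuations against calcium density. Where water sharpens into spots and fluctuations drop below the unbiased, peptide-free baseline, I will mark the window frozen. Only ranges mobile at all loadings will be compared. If none remains, or the trend tracks freezing, I will report that we cannot separate the peptide's effect on calcium binding from freezing.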